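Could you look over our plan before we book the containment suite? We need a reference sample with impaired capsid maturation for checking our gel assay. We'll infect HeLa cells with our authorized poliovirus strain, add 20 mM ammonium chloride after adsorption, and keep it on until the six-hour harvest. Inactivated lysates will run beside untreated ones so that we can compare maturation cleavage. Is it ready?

A drug left on for a whole infection does give me pause, because prolonged exposure can have less effect than a fresh dose. With another picornavirus, continuous ammonium chloride leaves final yields normal even though addition during exponential growth sharply lowers them, possibly because cells compensate over time. That makes a negative result unsafe to interpret.

For this to spoil your sample, though, the defect would have to disappear under sustained treatment. You are using poliovirus, whose maturation defect is known to show under continuous treatment, and you only need to display that defect. Go ahead with the single addition. Keep the drug on through harvest, load the lanes comparably, and look for more uncleaved precursor relative to its product in the treated sample.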